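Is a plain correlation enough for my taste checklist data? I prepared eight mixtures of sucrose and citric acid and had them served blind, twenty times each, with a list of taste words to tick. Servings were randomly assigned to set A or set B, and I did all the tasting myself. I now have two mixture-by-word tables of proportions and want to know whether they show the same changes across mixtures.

Yes, it is. Word correlations understate agreement when different people express the same change through different words. That calls for computing distances between stimuli within each person and correlating those. Both your tables come from one taster, with servings split at random, so the same vocabulary underlies them. Subtract each word's mean within each table, then calculate Pearson's r across matching cells. This measures how repeatable your changes are, and 2r/(1+r) estimates the reliability of the pooled data. A low value would point to noisy answers or mixtures that taste much alike.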